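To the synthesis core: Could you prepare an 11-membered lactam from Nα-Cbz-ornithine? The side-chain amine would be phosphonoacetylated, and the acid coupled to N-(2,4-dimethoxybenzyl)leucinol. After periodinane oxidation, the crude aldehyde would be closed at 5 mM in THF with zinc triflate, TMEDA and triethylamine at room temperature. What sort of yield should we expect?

Reply: Epimerization is the usual fear with these aldehydes, but your mild zinc conditions avoid the strong base that would make it our first concern. We are more interested in the large substituent next door to the electrophile. A group that bends a chain helpfully can cancel that benefit by screening the atom to be attacked.

Your leucinol puts dimethoxybenzyl (Dmb) on the nitrogen attached to the aldehyde's α-carbon. In the 12-membered lysine series, that arrangement can abolish closure, probably sterically, whereas Dmb on the ε-nitrogen gives around 80% or better. We therefore suspect that you would get little or no lactam, and might wrongly blame the smaller ring.

We suggest putting Dmb on ornithine's δ-nitrogen. We would reductively aminate with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight, then phosphonoacetylate and couple plain leucinol. Since the lysine yields may not transfer, we would close this precursor on a small scale beside yours and a Dmb-free control, and scale up whichever gives the most monomer.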